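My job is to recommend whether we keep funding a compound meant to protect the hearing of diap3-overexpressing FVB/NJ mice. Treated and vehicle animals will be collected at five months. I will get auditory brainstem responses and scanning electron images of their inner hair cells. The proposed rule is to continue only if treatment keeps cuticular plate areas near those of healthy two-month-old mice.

That rule could sink a useful compound, since even wild types might fail it. In one FVB/NJ colony, they have enlarged, knobbed inner hair cell plates by four months while apparently hearing well. At that age, area on a flat scanning image cannot tell them from diap3 mutants.

So my first request is five-month wild types from our colony, with three or more cochleas in every group and the same preparation, location and tilt. I also want separate fractions of cells with abnormal plates and with fused bundles. In these mutants, fusion tracks lost brainstem response amplitude, and plate enlargement does not.

I will have our criteria tried blind on two-month and five-month wild types. If both mostly pass, surface scoring stays. If the young often fail, we review criteria and preparation and retry. If only the older often fail, we compare plate interiors across the five-month groups by transmission electron microscopy of matched radial sections.

Will that guarantee an answer? No, it is laborious and unproven for separating older groups. If older controls often fail, I will base the funding recommendation on bundles and brainstem responses.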